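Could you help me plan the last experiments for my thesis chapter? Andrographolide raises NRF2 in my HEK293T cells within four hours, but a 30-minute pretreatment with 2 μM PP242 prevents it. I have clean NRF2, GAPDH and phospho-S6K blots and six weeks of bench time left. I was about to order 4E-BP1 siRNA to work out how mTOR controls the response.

Spend the first week testing whether mTOR controls it at all. Short-lived NRF2 can still accumulate in HEK293T under Torin1, rapamycin or starvation, even when PP242 stops it. Data are few and other groups' results conflict, so verify this with andrographolide.

1. Run those four treatments and vehicle, with and without andrographolide.
2. Above all, make Torin1 and PP242 suppress phospho-4E-BP1 and phospho-S6K equally.
3. Test each GAPDH-normalized NRF2 gain against vehicle's.

Should only PP242 work, your chapter describes a likely off-target effect. Should Torin1 work too, confirm mTOR genetically before pursuing 4E-BP1.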